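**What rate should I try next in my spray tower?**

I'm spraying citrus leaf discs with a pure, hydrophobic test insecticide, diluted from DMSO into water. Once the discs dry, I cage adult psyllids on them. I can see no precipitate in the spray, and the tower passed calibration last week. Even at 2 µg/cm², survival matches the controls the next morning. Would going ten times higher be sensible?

**Best answer**

Mortality on a treated leaf reflects how much compound reaches the insect's tissues, which can be very little even when the spray was fully dissolved. For a lipophilic compound, a little nonionic surfactant can make a light deposit work where a much heavier one otherwise fails. Better spreading and uptake on wax is the likely reason.

So hold your top rate and dilute the DMSO stock into water containing 0.01% (v/v) Tween-80, which is 100 µL per litre. Include several much lower rates. Every spray, including the blank, should contain that Tween-80 level and about 0.1% DMSO.

Dry the discs and keep the insects on the treated surface. Record intoxicated and dead adults separately at 24, 48 and 72 hours, since residues can need two days to kill. Blank mortality should be under 10%.

Support for this comes from only a few compounds, so spray a parallel set without Tween-80, with its own blank. If only the surfactant set responds, formulation was the obstacle. Consider higher rates if both fail.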